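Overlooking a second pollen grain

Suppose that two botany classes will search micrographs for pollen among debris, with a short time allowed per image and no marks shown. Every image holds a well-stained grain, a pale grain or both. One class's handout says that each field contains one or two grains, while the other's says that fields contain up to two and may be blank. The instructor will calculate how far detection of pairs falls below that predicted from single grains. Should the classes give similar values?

They may not, even if they are equally good at finding pairs. The measure depends as much on its single-target baseline as on performance with two targets.

The problem is known in students searching for Ts among Ls under a time limit, without feedback or empty displays. Those told to expect one or two targets search longer when they have found nothing, and detect more lone targets, than those told that there may be none. Both groups complete pairs about equally often, yet the first group's shortfall can be roughly three times as large. Wording is the likely cause, though not an established one. For pollen images, a larger value in the class promised a grain is a risk to check, and the pattern should not be assumed with experienced analysts, truly blank fields or near-perfect accuracy.

The check has five steps.

1. Assign the two handouts at random within each class, keeping images and timing identical. Otherwise handout and class cannot be separated.
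2. For each student, obtain the hit rate for well-stained grains alone, the hit rate for pale grains alone, and the proportion of pairs fully found.
3. Calculate the shortfall as P(well-stained alone) × P(pale alone) − P(both). The product is the baseline, and any rise in it passes straight into the result.
4. Record false marks on debris and search time on misses. Count a timeout as the full allowance, since dropping it would discard the most persistent searches.
5. Compare the components. Longer searches on misses and a higher baseline, with similar pair accuracy, mean that the estimate depends on the handout. More hits and false marks without longer searches point to greater willingness to mark doubtful objects.

This comparison does not identify a correct baseline, because warning of blanks that never occur could itself lower detection. To compare the classes, choose the handout that reflects the expectations of interest, give it to both, and report its wording alongside single-grain and pair accuracy.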